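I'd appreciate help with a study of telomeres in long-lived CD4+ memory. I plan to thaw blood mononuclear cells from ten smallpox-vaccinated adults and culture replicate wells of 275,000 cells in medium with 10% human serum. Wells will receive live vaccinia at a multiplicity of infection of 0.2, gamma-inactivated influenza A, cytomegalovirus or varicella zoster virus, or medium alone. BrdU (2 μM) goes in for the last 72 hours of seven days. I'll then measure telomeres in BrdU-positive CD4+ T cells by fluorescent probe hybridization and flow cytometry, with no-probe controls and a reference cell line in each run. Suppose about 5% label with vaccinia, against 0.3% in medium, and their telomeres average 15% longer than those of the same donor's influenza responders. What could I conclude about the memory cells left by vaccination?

The first thing I'd weigh is who is dividing, since live vaccinia could recruit naive or bystander cells. Each well holds roughly 100,000 CD4+ cells, so 5% is around 5,000 labelled cells. Some 20 to 100 memory precursors dividing six to eight times could readily supply that, whereas naive precursors are generally rarer and start more slowly. Naive telomeres are roughly 20 to 30% longer than memory telomeres, so naive progeny would need to make up half or more of the gate to explain your difference. Spontaneous labelling contributes only about 6%. Virus-induced cytokines could add bystanders, but mostly ordinary memory cells, which have no reason to carry longer telomeres.

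Could the culture itself create the gap? Fifteen percent is roughly 1 kb. At 50 to 100 bases lost per division, influenza responders would need ten to twenty extra divisions, more than a week allows. Activation-induced telomerase should limit erosion in both cultures, and is unlikely to add a kilobase to just one. Nor should BrdU run out: assuming 200 μL, you supply 400 pmol against a few tens of picomoles incorporated.

Replicating cells also contain more telomeric DNA, which your reference line won't correct. However, both populations are proliferating, and one would need roughly 30 percentage points more cells in S/G2 to produce the whole difference. A DNA stain with G0/G1 gating removes that possibility.

You could reasonably conclude that vaccination left CD4+ memory cells that still proliferate on recall, and whose progeny have longer telomeres than the same donor's influenza responders. That fits greater replicative reserve in memory that is seldom restimulated. It applies to the cells able to divide in your assay, and doesn't establish whether they began with longer telomeres, divided less or maintained them better, or whether long telomeres caused their persistence.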